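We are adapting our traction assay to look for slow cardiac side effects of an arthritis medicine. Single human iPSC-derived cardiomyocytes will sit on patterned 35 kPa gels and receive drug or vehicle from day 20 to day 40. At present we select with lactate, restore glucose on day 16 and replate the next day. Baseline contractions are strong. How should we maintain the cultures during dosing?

Leave your next batch in its glucose-free selection medium, with 4 mM sodium DL-lactate, from purification through replating and all dosing. Refresh it every two days, and skip glucose recovery entirely. Glucose gives strong baselines, but cells then tend to weaken and die sooner, especially on gels this stiff. Failing controls could obscure a drug effect. Lactate will not prevent all losses, so enrol over three times the cells you need. The benefit is not seen in every lab, so first run vehicle-only cultures in both media to day 40, comparing survival and each cell's force change.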